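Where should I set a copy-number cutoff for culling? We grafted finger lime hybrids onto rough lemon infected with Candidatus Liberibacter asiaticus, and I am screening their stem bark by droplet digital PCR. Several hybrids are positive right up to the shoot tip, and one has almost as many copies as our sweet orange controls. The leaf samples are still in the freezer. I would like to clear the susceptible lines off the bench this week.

Don't cull on any stem cutoff. The infected rootstock probably feeds bacteria into the scion, and digital PCR counts dead cells too. Even tips can occasionally match susceptible controls while leaves stay negative and budwood transmits nothing.

Run those leaves, and resample over two years. Graft tip budwood onto healthy sweet orange, testing recipient leaves at 12 and 24 months. Finally, cut scions to 5 cm above the union and test regrowth after 30 days. Treat your controls identically, and discard only for reproducible leaf infection or transmission comparable to theirs.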